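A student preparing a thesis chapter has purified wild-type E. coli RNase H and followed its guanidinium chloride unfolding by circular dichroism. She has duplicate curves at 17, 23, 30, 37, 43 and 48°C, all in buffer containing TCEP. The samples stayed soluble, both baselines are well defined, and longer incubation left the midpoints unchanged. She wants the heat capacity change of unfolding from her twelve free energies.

**1. When can this protein's melts give a misleading ΔCp?**

Below 15°C, its apparent ΔG plateaus even with reducing agent. Including such points flattens the curve and lowers ΔCp.

**2. Does that affect her measurements?**

No. Her coldest melts are at 17°C, above the plateau, so she should use all six temperatures.

**3. How should she proceed?**

She fits the usual ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] in kelvin, where Ts is the temperature of peak stability and ΔHs the enthalpy there. She then checks residuals and bootstraps replicates.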